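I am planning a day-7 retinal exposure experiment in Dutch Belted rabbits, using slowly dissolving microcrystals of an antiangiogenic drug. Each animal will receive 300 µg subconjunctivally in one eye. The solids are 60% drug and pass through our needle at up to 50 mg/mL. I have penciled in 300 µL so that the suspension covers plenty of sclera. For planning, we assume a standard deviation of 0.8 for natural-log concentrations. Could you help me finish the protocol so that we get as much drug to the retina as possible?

The most valuable change is to shrink the injection. At a fixed dose, a compact depot can give several times higher retinal levels. Wider spread adds scleral area, but it may also increase loss to conjunctival blood vessels and lymphatics, and large blebs may leak.

1. Calculate minimum volume as dose ÷ (drug loading fraction × maximum injectable solids concentration). Yours is 300 µg ÷ (0.60 × 50 µg/µL) = 10 µL. Start there if you can inject it reproducibly. Assay what leaves the needle, because settling and dead space can cost much of the dose.

2. Place the depot posteriorly, since your target is the retina, and record any reflux.

3. Keep 300 µL as a comparator. Match the total masses of drug and excipients, adding only saline.

4. Provisionally expect a 3- to 20-fold advantage for the smaller volume. For 80% power at two-sided 5% significance, animals per group are roughly 1 + 16(s/ln R)², where s is the standard deviation of natural-log concentrations and R is the fold difference. With s = 0.8 and R = 3, round up to 10. Confirm s in a pilot.

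5. Make the assay sensitive enough for the 300 µL group, and include active metabolites. Expect lower levels if you move to larger eyes. Your pigmented rabbits are appropriate if the drug binds melanin, but separate the retina from the choroid and pigment epithelium, where levels can be tenfold higher.

6. Add early and late time points, and assay drug remaining at the injection site. An immediate deficit suggests reflux or underdosing, whereas a steeper decline suggests faster clearance.

The evidence is limited and the mechanism is untested, so there is no established scaling law or optimal volume. Do not assume the same advantage for solutions, early peaks, polymer-controlled release or other routes.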